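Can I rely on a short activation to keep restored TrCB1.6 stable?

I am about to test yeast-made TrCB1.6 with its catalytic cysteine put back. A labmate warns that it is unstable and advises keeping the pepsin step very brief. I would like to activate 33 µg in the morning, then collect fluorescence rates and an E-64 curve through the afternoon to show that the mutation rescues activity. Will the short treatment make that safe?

No, you can't count on it. A short treatment catches the activity peak, which comes within five minutes, but it is not known to cure the instability. The protein probably digests itself, though a contaminating protease could be to blame. Compare a fresh aliquot with one left standing, and if activity fades, start by trying the assay straight after activation.

For your 33 µg, use 10 U of immobilized pepsin at pH 4 and room temperature. Pick the stopping time from closely spaced early samples, quenching with 10 µM pepstatin A. Above all, give the inactive parent exactly the same treatment, and carry along a tube with pepsin only. Those controls decide the rescue. Your E-64 curve cannot, because around a third of this enzyme's activity persists even at 100 µM. DCG-04 won't help either, as the mutant gives no labeling.

Read cleavage of 25 µM Z-Phe-Arg-AMC by 70 nM enzyme in 2 mM DTT over 30 minutes, at several pH values around 6. For the curve, give 30 nM enzyme 15 minutes with E-64 at 0.01 to 100 µM. Make the vehicle sample wait equally long so that you don't credit the inhibitor with ordinary decay.

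To examine what survives, leave E-64 in and pretreat both mutant and parent in two separate ways. One uses iodoacetamide in excess over DTT. The other uses a cocktail against serine, metallo and aspartic proteases that you have shown to spare an active cathepsin B. Extra inhibition by iodoacetamide but not the cocktail points to a resistant cysteine enzyme. Make a new batch if the cocktail inhibits, if neither does, or if the parent has activity.

Otherwise, claim the rescue once the mutant cleaves and both controls stay at baseline.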